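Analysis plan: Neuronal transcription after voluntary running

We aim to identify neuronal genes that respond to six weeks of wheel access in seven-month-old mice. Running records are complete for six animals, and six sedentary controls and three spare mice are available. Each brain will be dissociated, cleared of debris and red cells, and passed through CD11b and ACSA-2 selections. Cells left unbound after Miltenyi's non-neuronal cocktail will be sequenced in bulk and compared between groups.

Although the cocktail can achieve at least 90% purity, leftover endothelium or oligodendrocytes could masquerade as an exercise response. We will therefore first assay Pecam1, Cldn5 and Olig2 against Map2 in the spare animals.

Persistent endothelium will prompt adding 10 µL of CD31 MicroBeads at the anti-biotin step. Persistent oligodendrocytes will prompt trying anti-O4 depletion ahead of the cocktail. Because outcomes are inconsistent across laboratories, we will verify either change on a split suspension.

We will also quantify recovery, which may be only tens of thousands of cells. If RNA falls under about 100 ng, every sample will receive identical low-input library preparation.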